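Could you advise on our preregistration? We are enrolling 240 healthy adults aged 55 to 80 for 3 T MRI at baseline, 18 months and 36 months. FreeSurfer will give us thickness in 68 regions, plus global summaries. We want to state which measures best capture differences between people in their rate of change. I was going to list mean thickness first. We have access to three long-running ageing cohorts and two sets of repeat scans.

Expect mean thickness to land around the middle of your regions or somewhat higher. Averaging removes noise, but removes a similar share of true slope variance. Nor should it fall to the bottom because motion affects the whole cortex, since real thinning is shared across regions too. Work through these steps for every measure.

1. Run all datasets through the longitudinal stream. Processing visits independently can cost roughly a quarter of the zero-to-one reliability scale.

2. Estimate slope variance, S, in cohort members resembling yours who have at least four scans over more than four years. Remove nonlinear age trends, sex and scanner effects, fit personal slopes in percent per year, and take their variance. Leftover noise inflates it by about a tenth, while selective dropout lowers it. Avoid two-year slopes, whose spread is mainly error.

3. Estimate error variance, E, as half the variance of percentage differences between rescans days to weeks apart. Leave out same-session pairs, which can share errors.

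4. Compute reliability as S/(S + E/T). T is the sum of squared deviations of visit times from their mean, so yours is 2.25 + 0 + 2.25 = 4.5. The ordering depends only on S/E. Look at both before explaining why a measure ranks well.

5. Repeat with all six pairings of your sources. Regional rankings agree poorly between datasets, so preregister pooled estimates and show the range. For people with three or more scans, check that squared slope standard errors are, on average, close to E/T.

6. Judge the absolute values too, because even your best measure may be mediocre over three years, especially below sixty. Scanning at zero, three and six years would raise T to 18, helping far more than extra visits or a switch to mean thickness.

This assumes linear change and errors that are independent between visits. My expected ranking may not carry over to patients or other software.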